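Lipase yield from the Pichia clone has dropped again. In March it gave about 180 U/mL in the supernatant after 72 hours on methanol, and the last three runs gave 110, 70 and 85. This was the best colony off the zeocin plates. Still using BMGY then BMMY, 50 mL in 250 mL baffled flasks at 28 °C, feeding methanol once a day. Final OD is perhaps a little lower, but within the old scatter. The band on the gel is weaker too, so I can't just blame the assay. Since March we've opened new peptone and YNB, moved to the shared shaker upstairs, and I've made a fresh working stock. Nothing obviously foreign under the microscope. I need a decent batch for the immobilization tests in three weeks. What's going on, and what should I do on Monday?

My best bet is poorer aeration or a warmer temperature on the shared shaker, since growth on methanol is sensitive to both. Next is the working stock: top zeocin colonies are often multicopy, and can be mixed or lose copies. The new media come third.

On Monday, streak the oldest frozen stock and the working stock on YPD with zeocin. Check the shaker's speed and orbit against the old one, and measure the temperature in a flask of water. Read the YNB label too. You need 13.4 g/L if it contains ammonium sulfate, or 3.4 g/L plus 10 g/L ammonium sulfate if it doesn't.

Once colonies appear, run both stocks on both shakers in duplicate, borrowing another shaker if necessary. Add a pair with the original stock in old or borrowed peptone and YNB. Keep your March protocol and assay daily. By 48 hours you should see whether to change shaker, remake the stock or replace an ingredient.

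Use week two for production under the best condition, with 25 mL per flask, breathable closures and 0.5% methanol morning and evening. If nothing restores the yield, induce at 22 to 25 °C with 1% casamino acids to limit proteolysis, and run more flasks. Even at 85 U/mL, half a litre gives about 42,000 units to concentrate, so save all the test supernatants too.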